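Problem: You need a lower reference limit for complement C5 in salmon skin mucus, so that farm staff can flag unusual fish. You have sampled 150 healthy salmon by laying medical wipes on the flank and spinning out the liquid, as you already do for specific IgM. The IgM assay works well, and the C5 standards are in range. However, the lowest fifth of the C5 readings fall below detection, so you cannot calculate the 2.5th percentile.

Remedy: Check recovery before setting any limit. Absorbents retain proteins selectively, so good IgM readings don't vouch for C5. Limited evidence suggests that wipes lose C5, gauze loses IgM, and cotton loses both. Split scraped mucus from spare fish, spin equal aliquots through each material and through none, and assay them together. Calculate recovery as 100 × absorbent concentration / no-absorbent concentration. Resample with whichever material recovers C5 well in both weak and strong samples, possibly gauze, and then calculate the percentile. No general correction factor exists, and multiplying cannot restore undetected values.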